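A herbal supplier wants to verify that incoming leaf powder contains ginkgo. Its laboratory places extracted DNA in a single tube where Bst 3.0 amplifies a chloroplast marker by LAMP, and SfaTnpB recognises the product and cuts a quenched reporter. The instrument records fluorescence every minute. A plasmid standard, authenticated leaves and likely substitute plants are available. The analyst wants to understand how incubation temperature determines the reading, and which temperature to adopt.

Consider where the light comes from. Amplicon activates nuclease, and each activated molecule cuts reporter after reporter. While target is limiting and reporter is plentiful, a rough description is:

Signal above blank ∝ ∫ A(t) × f(t) × k dt.

Here A is amplicon concentration, f is the fraction of nuclease still functional, and k is its cleavage rate in the mix. All depend on temperature. A gel or intercalating dye reports only A, while testing nuclease alone misses the mixture's effects on f and k. Turnover lets an amount of A too small for a gel give strong signal, whereas abundant A is useless if cleavage stops. The optimum can therefore fall below both the usual 50–65 °C LAMP range and SfaTnpB's stand-alone limit of about 55 °C. The procedure follows from this.

1. To protect cleavage, search downward. Incubate complete mixtures at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 copies and corresponding blanks.

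2. To capture all three factors, compare reporter signal above blank, accepting temperatures that give no ladder.

3. To isolate interference, fix A using heat-inactivated amplicon, and measure cleavage with primers, polymerase, both and neither.

4. If they lower cleavage, titrate them down. Begin with threefold less primer and roughly 30% less polymerase and other LAMP reagents, maintaining 250 nM nuclease, 750 nM guide and 250 nM reporter.

5. Since dilution shifts the balance, rescan the cooler settings down to a few copies per microlitre. Pick the temperature that consistently detects the smallest input by a fixed deadline with negative blanks. Resolve ties by intensity, and extend past any winning edge. Plan on about 48 °C for 40 minutes.

6. Since cooling may relax priming specificity, compare powders, substitutes and the closest non-targets with qPCR.

The model is qualitative, and failure when hot could reflect heat inactivation or inhibition by excess amplicon. The numbers have limited support, with none below 46 °C, so the dilution series must decide for these primers.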